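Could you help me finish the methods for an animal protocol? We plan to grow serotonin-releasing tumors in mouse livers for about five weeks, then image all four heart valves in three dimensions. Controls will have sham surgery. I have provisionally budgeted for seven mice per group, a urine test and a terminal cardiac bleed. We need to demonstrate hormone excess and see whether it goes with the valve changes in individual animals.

The conventional urine test is 5-HIAA, and it could make a successful experiment look negative. In mice, this metabolite may hardly rise even as the right valves grow substantially. Build the protocol around urinary serotonin, which can distinguish the groups and follow valve size when 5-HIAA does not.

**Revise the design.** Enroll about ten per group to finish with seven usable animals. Remove the cardiac bleed, because it can damage the structures you will image. Peripheral blood is a poor replacement, probably owing to pulmonary clearance. If you must show selective right heart exposure, sample both sites in additional mice.

**Run a pilot.** This advice comes from limited work in a single model, and laboratories have not all found the same thing, so test both analytes in a few tumor and control animals. Serotonin will be scarce, so use the sham urine to work out dilution and the lowest quantifiable level.

**Collect and prepare.** Obtain urine over the final 24 hours in individual metabolic cages and freeze it without delay. On assay day, thaw it, spin at 2,000 × g at 4°C for ten minutes, and bring it to pH 2–3.

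**Measure.** Determine unconjugated serotonin on a C18 HPLC column with an electrochemical detector, calibrating from 50 to 5,000 nM, or use LC-MS/MS with a deuterated serotonin standard. Assay creatinine in each sample too.

**Analyze.** Specify ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] as the primary biochemical endpoint, tested against shams run at the same time. Graph it against each mouse's tricuspid and pulmonary volumes, and verify that the left side is unaffected. State in advance that flat 5-HIAA will not count as model failure.

**Limit your claims.** Any threshold must come from your controls and hold in a second cohort. Pooled correlations cannot prove dose dependence, and excluding nonspecific tumor effects requires urine from mice with nonsecreting tumors.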